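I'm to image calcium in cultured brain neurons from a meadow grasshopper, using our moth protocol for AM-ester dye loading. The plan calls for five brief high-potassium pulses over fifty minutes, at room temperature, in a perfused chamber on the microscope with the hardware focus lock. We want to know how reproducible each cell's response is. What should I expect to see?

Focus drift is the obvious worry in a long recording, but the lock covers that. What nothing covers is my assumption that a probe will sit in the same compartment in a different animal. A cell can contain plenty of something and keep it where it does nothing. Macrophages full of the channel CALHM6 can look as though it's inactive, probably because it stays off their surface until they are activated.

My dye is useful only while it's cytosolic. Cultured migratory locust neurons rapidly compartmentalize and eject several common AM dyes, and locusts are grasshoppers. So I suspect, without knowing, that I'll get patchy cells and weak peaks that fade. I could easily blame that on dying cultures.

I'll start with Cal-520 AM, since it loads locust neurons well: 8 µM, 90 minutes, 30 °C. It still needs testing in this species. I'll look for puncta and for fading in unilluminated fields, then challenge separate dishes with the ionophore calcimycin, at 5 µM, at the start and at fifty minutes. Both responses should be strong and similar before I read anything into the potassium peaks.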